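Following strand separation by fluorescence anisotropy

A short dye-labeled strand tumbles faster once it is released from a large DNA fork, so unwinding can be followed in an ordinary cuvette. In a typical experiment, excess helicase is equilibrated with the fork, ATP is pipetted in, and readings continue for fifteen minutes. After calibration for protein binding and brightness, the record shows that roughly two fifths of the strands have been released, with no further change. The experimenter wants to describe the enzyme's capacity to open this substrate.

The final level cannot be read as a capacity until the order of addition has been tested. A helicase that meets ATP before DNA may give about twice the product, and give it faster. Repeating the original procedure will never expose this difference, because every replicate shares the same history.

1. Prepare paired cuvettes. Hold enzyme with DNA in the first and initiate with ATP. Hold enzyme with ATP and magnesium in the second and initiate with DNA. Use equal holding times and final compositions, such as five minutes at 37 °C with 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. This is the essential comparison. Because protein binding also changes anisotropy, confirm the endpoints on a gel.

2. Explore several holding times and ATP levels, as excess ATP can reduce activity. Nucleotide lost while waiting is approximately basal kcat × enzyme concentration during the hold × time.

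3. Describe the released fraction by F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unneeded second phase. Compare the summed amplitudes and the rate constants.

4. Repeat with individual size-exclusion fractions. ATP can disperse oligomers, but monomers may benefit too, so a monomeric preparation still needs testing.

5. Alter each arm of the fork. A short loading tail or a missing opposite tail can lower the yield independently.

6. Measure single binding events separately by supplying ATP and excess unlabeled single-stranded DNA to preloaded enzyme. Initiation with DNA includes a binding step and cannot provide this information.

7. Verify that an ATPase-dead mutant shows no enhancement, and quote each yield with its order, substrate and turnover regime.

Matching curves direct attention to reannealing, inactivation or exhausted ATP. Even an improved plateau may remain limited by reannealing. Support for the effect comes from one enzyme and its cause is uncertain, so the paired cuvettes must decide each new case.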